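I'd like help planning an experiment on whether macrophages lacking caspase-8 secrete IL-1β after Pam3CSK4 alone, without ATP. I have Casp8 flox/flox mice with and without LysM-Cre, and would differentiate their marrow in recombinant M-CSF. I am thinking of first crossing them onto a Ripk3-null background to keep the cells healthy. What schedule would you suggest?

Ripk3 deletion suppresses ATP-independent IL-1β secretion in these cells, so the cross could erase your signal. Your existing marrow can give deficient macrophages in 100 ng/mL M-CSF without rescue, although labs get different results.

Spend a week testing about three mice per genotype in that medium and your usual one. Check viable yield, deletion by PCR and immunoblot, and LDH before and after stimulation. Consider the cross if yield is poor or death is high. If yield and deletion are good and death is modest, proceed with RIPK signaling intact, blocking it only in parallel wells.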